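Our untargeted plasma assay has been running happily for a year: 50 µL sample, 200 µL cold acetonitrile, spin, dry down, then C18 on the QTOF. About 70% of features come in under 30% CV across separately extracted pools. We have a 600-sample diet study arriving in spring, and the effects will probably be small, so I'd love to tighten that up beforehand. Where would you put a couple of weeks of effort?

I'd first try acidifying the plasma before the acetonitrile, then work on dry-down, reconstitution and drift. Your 70% is respectable, so expect useful gains from small changes.

Take two days to locate the variation. Run ten separately extracted pools interleaved with ten injections of one combined extract, plus process blanks and a pool dilution series. If the repeat injections are much tighter, work on the prep. If both are similar, look at drift and peak integration. Dropping features that are prominent in blanks or don't track dilution will also show how much of the problem is junk.

Bringing plasma to 1% formic acid can raise signal and tighten CVs, the latter mainly in positive mode, possibly by freeing protein-bound metabolites. Add 5.6 µL of 10% aqueous formic acid to 50 µL, vortex for 30 seconds, hold on ice for a short, fixed time, then add 220 µL cold acetonitrile. Acidifying the finished extract won't substitute. Gains may vary and some amino acids lose signal, so compare with your current prep in both polarities. If intensity and CVs improve and your priority analytes hold up, use it for every sample, blank and QC.

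Dry without heat, stop promptly, and reconstitute in a fixed volume with ten minutes of shaking and a final spin. Compare your current solvent with 20% and 50% methanol, since too much water leaves lipids behind and too much organic spoils early peaks. Also try 200 µL of cold methanol or 1:1 methanol and acetonitrile for extraction, because acetonitrile alone can give clumpy pellets. Use six to eight replicates per condition, and transfer a fixed supernatant volume well clear of the pellet. If you don't already, add labelled standards to the extraction solvent and a different one at reconstitution to show where losses happen, though they may miss losses from protein binding.

Use the second week to rehearse full batches of 80 to 100 injections. Condition with about ten pool injections, run a QC every six to eight samples, and test LOESS drift correction, judging it on QCs left out of the fit. Across 600 samples, batch effects could easily outweigh your prep gains. If nothing clearly beats the current method, keep it.

Before spring, freeze enough single-use pool aliquots for the whole study and reserve one lot of columns and consumables. Balance diet groups across batches, keeping each participant's samples together in random order. If you already have candidate metabolites, buy their labelled standards, which will do the most for detecting small effects.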